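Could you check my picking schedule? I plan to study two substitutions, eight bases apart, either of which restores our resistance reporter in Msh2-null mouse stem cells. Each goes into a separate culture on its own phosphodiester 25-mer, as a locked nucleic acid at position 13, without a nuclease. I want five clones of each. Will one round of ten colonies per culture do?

It should. Nearby edits on short oligos make me check whether anything you need could be detached from the base you select. When one oligo carries both, a change near the 5′ end is usually lost, probably through an internal cut. That design needs three phosphorothioate linkages immediately 3′ of the outer change, or a much larger screen.

The loss requires an outer change, though, and neither of your oligos has one. Each substitution is central and is itself selected. Losing the first several nucleotides discards only sequence the genome already has, and an ordinary backbone delivers central changes.

Order the oligos as designed, include your usual mock transfection, pick ten resistant colonies from each culture and confirm them by sequencing in a single batch.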